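Can a test pass its positive control and still miss what it is looking for? In chips lined with kidney cells, a control drug raises the injury marker KIM-1 in the outflow. Other compounds kill cells without raising it, possibly because they hinder its shedding. Counting dead cells exposes the damage.

Similarly, reporter cells that respond to laboratory-made α-synuclein fibrils can miss seeds of that protein in mouse brain extracts. Perhaps those aggregates grow too slowly to persist in dividing cells. Both assays add a condition of their own, and recognise only the positives that satisfy it.

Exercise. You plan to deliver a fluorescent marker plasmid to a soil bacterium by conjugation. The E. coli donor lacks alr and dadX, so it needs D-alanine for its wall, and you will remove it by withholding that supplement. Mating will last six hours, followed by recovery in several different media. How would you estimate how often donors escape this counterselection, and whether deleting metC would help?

Solution. Colony formation stands in for escape, as marker release does for injury. Its added condition is that the cell must hold together on the chosen agar. Weak-walled escapees probably burst on LB, and a healthy control strain growing there says nothing about them. You could therefore underestimate donor contamination in a gentler recovery medium.

The size of the gap has to be measured. Osmoprotective agar can give roughly tenfold more D-alanine escapees, and the benefit of removing metC, though clear on LB, can cease to be significant.

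Prepare that agar from equal volumes of two separately autoclaved solutions: 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. Plate washed donor-only cultures of both genotypes on it and on LB. Incubate at 37°C until counts plateau, restreak without changing medium, and divide confirmed escapees by viable counts from supplemented plates. Compare the donors on each medium, and plan around the highest frequency.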